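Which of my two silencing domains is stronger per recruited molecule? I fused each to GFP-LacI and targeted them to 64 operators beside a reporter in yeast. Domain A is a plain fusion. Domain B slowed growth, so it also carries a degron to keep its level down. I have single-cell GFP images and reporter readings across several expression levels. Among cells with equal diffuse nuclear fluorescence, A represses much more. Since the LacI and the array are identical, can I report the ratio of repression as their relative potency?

You cannot yet, because B may simply be scarce at the reporter. A degron destroys DNA-bound protein as well as free protein, adding the degradation rate to the dissociation rate: Kd,app = (koff + kdeg)/kon, with kon the association rate constant. Apparent Kd rises by 1 + kdeg/koff, which is large for a binder that rarely lets go. Below saturation, equal diffuse fluorescence can hide a tenfold or greater difference in recruitment, far more than incomplete GFP maturation is likely to explain.

The main fix is to rebuild B without the degron and limit its level with a weak promoter. In both constructs, keep the fused parts at LacI's C-terminus, away from the DNA-binding domain, and use symmetric operators. Each choice can help severalfold, whereas nucleosome exclusion adds little.

Then establish occupancy separately for each fusion.

1. Collect images across expression levels at fixed settings, with unlabelled cells for autofluorescence.
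2. Integrate each cell's background-subtracted spot and a nuclear ring around it.
3. Locate the plateau of spot intensity against ring intensity. Take it as two molecules per operator, so N = 128.
4. Convert to free concentration with C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), expressing the volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) with n free. Uniformly saturated cells give only an upper bound on Kd,app.
6. Pick the lowest expression near saturation for each fusion, and compare repression at matched occupancy.

Test the calibration against a different array length and tagged proteins of known abundance. If the plateau is not truly full, you will overestimate Kd.

Do not correct the existing ratio using B's half-life. Support for the turnover model is only qualitative, and a degron may also hinder binding directly. Your spot intensities at matched background will show how unequal recruitment actually is.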